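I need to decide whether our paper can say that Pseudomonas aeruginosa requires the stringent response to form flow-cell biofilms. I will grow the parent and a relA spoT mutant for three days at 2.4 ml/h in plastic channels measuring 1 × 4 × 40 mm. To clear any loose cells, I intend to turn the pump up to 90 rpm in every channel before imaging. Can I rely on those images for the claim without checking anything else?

Yes, raising the flow in every channel is workable. And yes, under these conditions, mutants of at least some P. aeruginosa strains leave only residual aggregates after flushing, where their parents build structured biofilms. But nobody has shown that flushed images are more accurate. The residue might be loose cells, or it might be fragile biofilm that your flush would strip away. Your claim depends on the difference, so add a check to the channels you are already planning.

1. Confirm that the mutant grows planktonically in this medium and that complementation restores biofilm.

2. On day three, stain with SYTO 9 and propidium iodide (1:5) at the growth flow. The mutant's cells are often filamentous or stain as dead. Do not discard them on that account, since dead-staining P. aeruginosa can remain bound to a surface.

3. Before touching the pump, mark mutant and parent fields and take a short time-lapse and a z-stack of each. This matters most, because you cannot recover that view later. Record anything that drifts as unattached.

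4. Flush all channels identically, well above 2.4 ml/h but gently enough to preserve the parent's structures. Measure the rate in ml/h and time the flush, because 90 rpm delivers different flows with different pumps and tubing.

5. Image the same fields again, and divide mutant biomass by parent biomass at each stage. If the ratio barely changes, later runs need no flush. If it falls, publish both values. Call stationary clumps that vanish easily dislodged, as they could have been settled or weakly attached.

Describe the defect as partial only if residue holds its place through the flush, and do not write "no biofilm" merely because the flush clears a field. If the controls pass and the mutant lacks the parent's architecture at both stages, state that this strain needs (p)ppGpp for structured biofilm under your conditions.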